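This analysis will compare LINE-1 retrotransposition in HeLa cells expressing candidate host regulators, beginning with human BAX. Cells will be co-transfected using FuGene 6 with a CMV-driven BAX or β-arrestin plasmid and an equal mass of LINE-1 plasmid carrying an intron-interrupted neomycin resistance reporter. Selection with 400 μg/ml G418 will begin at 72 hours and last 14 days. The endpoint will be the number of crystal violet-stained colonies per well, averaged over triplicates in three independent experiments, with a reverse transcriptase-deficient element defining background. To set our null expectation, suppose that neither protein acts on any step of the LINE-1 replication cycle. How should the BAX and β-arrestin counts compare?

Your colony count requires a cell to support retrotransposition and then survive and divide for over two weeks. FuGene, G418 and staining are shared between the arms, and β-arrestin should be reasonably benign, but BAX has an activity of its own. It permeabilises the mitochondrial outer membrane, and strong CMV-driven expression is generally enough to trigger apoptosis in HeLa cells within a day or two, well before selection starts.

Co-transfection makes this especially damaging. The lipid complexes deliver both plasmids largely to the same cells, so those receiving the most LINE-1 also tend to receive the most BAX. Untransfected cells can keep the well looking healthy at 72 hours, but they then die in G418. For the counts to match, nearly all the co-transfected cells would have to tolerate BAX, which is unlikely at equal plasmid mass. The reverse transcriptase-deficient element cannot reveal this loss, because it gives almost no colonies either way.

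You should therefore expect far fewer colonies with BAX than with β-arrestin, possibly close to background, even with no effect on the LINE-1 cycle. Survivors will mostly be cells that expressed little BAX. Run parallel co-transfections of each regulator with a plasmid carrying an intact neomycin resistance gene, and normalise to those counts. Under your null, both kinds of colony should fall by roughly the same proportion. If too few survive for a meaningful ratio, lower the BAX dose, and include an apoptosis-defective BAX mutant before attributing any reduction to restriction.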